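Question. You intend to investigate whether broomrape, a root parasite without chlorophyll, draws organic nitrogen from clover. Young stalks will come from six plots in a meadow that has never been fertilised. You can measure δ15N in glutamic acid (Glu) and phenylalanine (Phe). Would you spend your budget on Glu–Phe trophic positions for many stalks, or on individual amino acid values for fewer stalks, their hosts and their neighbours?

Model answer. Patchy fertiliser is the familiar concern with nitrogen isotopes, but this meadow has received none.

The weaker point is that an index assumes one of its components is inert, in a system where nobody has shown that. If both components increase, the index can stand still. In human cells, for example, an added transfer RNA can boost a control protein as well as the target, so their ratio conceals the response.

Phe is the supposedly inert component here. Yet in plants that feed on fungi, the few available values lie 11–20‰ above the source, while Glu changes little, making the difference look autotrophic. The probable cause is deamination of Phe for phenylpropanoids, which broomrape also makes. Its trophic position might therefore be too low, and be misread as evidence against organic uptake. This remains a suspicion for parasites.

Choose the second design, which can test it. Sample stalks at one stage, with their hosts and several unparasitised autotrophs in each 2 × 2 m plot. Calculate enrichment over host and neighbours for each amino acid separately. Phe well above the host's would show that it cannot serve as the baseline. Because this approach is itself unvalidated in parasites, confirm any inferred transfer with a tracer.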